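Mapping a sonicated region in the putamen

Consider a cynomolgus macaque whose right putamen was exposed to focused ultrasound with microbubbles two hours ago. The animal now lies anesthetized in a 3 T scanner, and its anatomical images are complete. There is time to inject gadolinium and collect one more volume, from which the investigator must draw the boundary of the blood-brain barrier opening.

Choose T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), with TR 700 ms and TE near 6.4 ms. Two obstacles motivate this choice. Tissue contrast on MPRAGE can conceal weak leakage, and gadolinium within vessels can imitate it. FLASH eases only the first. SPACE also suppresses moving blood, so the remaining bright patches are more likely to be leakage. Trace these, using the left putamen as a reference. Evidence is limited and varies between laboratories, so verify the benefit against a post-contrast gradient echo image when establishing the protocol.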